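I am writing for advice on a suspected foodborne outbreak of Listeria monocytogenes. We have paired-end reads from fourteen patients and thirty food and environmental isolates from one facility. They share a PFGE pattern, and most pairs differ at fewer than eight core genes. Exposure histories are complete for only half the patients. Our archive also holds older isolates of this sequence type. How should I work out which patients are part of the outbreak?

Data like yours arise when a lineage spreads to several producers and keeps mutating in each. Your facility's population may share only a few distinguishing variants while individual isolates acquire more of their own. An outsider can therefore be closer to a member than two members are, and pass both a cutoff and UPGMA clustering.

From your archive, add unrelated PFGE matches and an outgroup with a different pattern. Combine assembly-based and assembly-free core calls, ignoring missing loci pairwise. Build a neighbor-joining tree, which accommodates uneven rates of change, and root it on the outgroup. Your provisional cases are those within the clade containing facility isolates and exposed patients.

Confirm even the closest matches with whole-genome MLST or a bootstrapped maximum likelihood SNP tree. Record the variants separating excluded isolates from all members, and examine reads wherever analyses conflict. How often this approach fails is unknown, so verify that the unrelated archive isolates stay outside. Then report the tree and distances together, and decide with the exposure and traceback teams.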